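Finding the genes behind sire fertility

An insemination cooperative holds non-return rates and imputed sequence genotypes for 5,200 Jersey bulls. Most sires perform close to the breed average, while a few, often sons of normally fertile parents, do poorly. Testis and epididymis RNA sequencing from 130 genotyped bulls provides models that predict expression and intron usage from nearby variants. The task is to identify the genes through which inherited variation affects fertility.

Fertility alleles may alter splicing additively yet harm only homozygotes, so additive scans can miss them. Run mixed-model scans coding genotypes as 0/1/2, 1/0/0 and 0/0/1. Keep each variant's better recessive result, reversing the sign for 1/0/0. Where recessive peaks are stronger, pass those statistics, unthresholded, to S-PrediXcan and colocalization, for both expression and splicing. The dosage-trained models remain usable because their weights and the recessive statistics can identify the same haplotype. Gene P values are approximate, so check for inflation away from peaks and require a colocalization probability, PP.H4, above 0.8.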